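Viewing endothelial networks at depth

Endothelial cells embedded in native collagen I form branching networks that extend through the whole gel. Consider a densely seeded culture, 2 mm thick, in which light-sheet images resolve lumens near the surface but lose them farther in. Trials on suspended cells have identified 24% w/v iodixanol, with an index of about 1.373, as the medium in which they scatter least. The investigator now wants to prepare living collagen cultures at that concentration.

Let the collagen gel completely before it meets any iodixanol. Although convenient, adding the compound to the starting mixture suppresses the fibril assembly on which setting depends. Even 3% can leave the solution fluid at 37°C, with gelling ability returning upon removal.

Accordingly, combine iodixanol-free cells with ice-cold collagen neutralized at 1x salt. Warm for 30–60 minutes, until the gel is opalescent and withstands tilting, and culture as usual. Before imaging, immerse it in isotonic medium with 24% iodixanol and renew the bath two or three times. Equilibration takes an estimated four hours at 2 mm, and halving the thickness quarters the wait. Verify the index and the sharpness of deep lumens, and fill the imaging chamber with the same medium.

Whether formed fibrils are affected remains uncertain. Beforehand, compare the firmness of untreated, soaked and premixed blanks over the intended imaging period, then confirm that cells survive and stay spread. Where iodixanol is required during setting, a covalently crosslinked collagen must take the place of the native gel.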